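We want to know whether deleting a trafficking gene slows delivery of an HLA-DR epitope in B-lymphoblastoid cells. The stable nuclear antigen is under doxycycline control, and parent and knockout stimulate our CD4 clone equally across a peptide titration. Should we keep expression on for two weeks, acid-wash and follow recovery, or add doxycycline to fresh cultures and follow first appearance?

Best answer: The knockout might have been a poorer stimulator generally, but your matching titrations dispose of that.

Your options differ in how many stages they time. If a slow build-up precedes the stage of interest, it can conceal a difference there or create one of its own. With fresh induction, the nuclear protein has to accumulate, and recognition may not start for about two days. A delivery defect lasting hours could go unnoticed, while slower accumulation could be misread as defective trafficking.

Take the first route, with the right wash. Citrate/phosphate at pH 3.1 (0.131 M citric acid, 0.066 M Na2HPO4) for 20 minutes on ice can remove detectable class II epitopes as well as class I, leaving cells that present again. Neutralise in excess medium, wash, and verify survival and near-background recognition in both lines. Reculture with doxycycline, fix samples during the first day and on following days, and compare each line's recovery relative to its own unstripped culture.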